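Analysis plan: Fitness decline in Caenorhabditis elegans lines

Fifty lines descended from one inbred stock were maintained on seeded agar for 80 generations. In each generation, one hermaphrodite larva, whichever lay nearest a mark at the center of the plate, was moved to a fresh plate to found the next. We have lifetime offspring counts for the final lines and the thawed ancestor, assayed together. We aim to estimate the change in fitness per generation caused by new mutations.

Picking position biases lines when a microbial colony is repeatedly sampled in one region, since its center and edge favor different mutants over many cell divisions. Such colonies need to be resuspended whole. Here, each line passed through a single animal every generation, so there was no colony to subsample, and the central mark merely identified a worm.

We will therefore use the standard analysis. We will divide each line's mean offspring count by the ancestral mean, subtract one, and divide by 80. We will report the average, with a confidence interval from bootstrapping lines and ancestral replicates.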